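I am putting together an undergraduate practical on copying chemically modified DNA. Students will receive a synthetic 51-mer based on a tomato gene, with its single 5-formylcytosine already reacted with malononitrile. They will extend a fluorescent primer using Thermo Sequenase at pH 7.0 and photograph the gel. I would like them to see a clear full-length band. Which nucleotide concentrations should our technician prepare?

Make the reactions rich in dGTP and lean in dATP, at a final 150 µM and 37.5 µM, with 75 µM of each remaining dNTP. The two purines compete for the position opposite the adduct, and strands that receive A tend to pause. Equal concentrations send over half down that route. Adding dATP because the adduct "reads as T" would send still more.

Few templates have been tried, so rehearse the practical, allowing two hours at 60 °C. If the short band remains strong, reduce dATP gradually, backing off if new stops appear.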